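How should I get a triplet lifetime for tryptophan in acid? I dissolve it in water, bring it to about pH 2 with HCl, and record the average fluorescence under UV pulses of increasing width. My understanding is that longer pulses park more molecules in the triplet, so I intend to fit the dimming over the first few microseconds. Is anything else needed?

Remake the solution with 40 mM HEPES, titrate it to the same pH, and measure again before fitting. In unbuffered acid, tryptophan brightens over roughly 0.5–10 µs, probably because light converts dim cations into brighter zwitterions that regain protons slowly. This offsets the triplet dimming, so your fit could underestimate the triplet or miss it entirely. HEPES makes the effect negligible even this far below its buffering range, evidently by accelerating proton exchange. To verify this, step from 0 to 40 mM at your highest irradiance and check that the curve stops changing.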